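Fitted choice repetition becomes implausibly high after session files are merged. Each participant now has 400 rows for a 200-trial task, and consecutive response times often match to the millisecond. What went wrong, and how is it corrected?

Each trial has almost certainly been duplicated, so every second row looks like a repeated choice. Compare the two rows for one trial to find the source:

1. If they are identical or come from different files, the session was probably loaded twice. Remove backups and earlier merged output from the input list.
2. If only metadata differ, a join matched twice. Make the lookup keys unique, including session.
3. If the raw file already has 400 rows, the task logged twice, perhaps at choice and feedback. Combine each pair.

Rebuild from the raw files, asserting 200 rows per task, unique by participant, session and trial. Avoid deduplicating on response time, since real ties occur. Then refit everything, because learning rates and choice noise were distorted too.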